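A mouse can exhale a substantial share of a radiolabelled compound as carbon dioxide when a rat exhales almost none. The reason is unknown, but copying the rat protocol and leaving breath uncollected underestimates absorption.

Similarly, brightness norms for one neuronal calcium indicator can make healthy animals carrying a faster one seem impaired, probably in part because its signal builds up less. Each rule treats one group's behaviour as universal.

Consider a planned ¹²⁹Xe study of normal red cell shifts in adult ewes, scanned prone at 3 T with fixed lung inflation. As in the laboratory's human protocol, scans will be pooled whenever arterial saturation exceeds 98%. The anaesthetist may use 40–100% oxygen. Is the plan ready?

Like the omitted breath collection and the inherited norm, the pooling rule comes from elsewhere. If sheep lack the assumed plateau, differences in oxygen supply will masquerade as variation between animals, widening the normal range.

Pigs give grounds for suspicion. Their red cell shift falls with oxygenation, opposite to human blood, and appears to lose about 2 ppm between 40% and 100% oxygen despite saturation. Their membrane peak holds still.

Neither that direction nor that size can be assumed for sheep, so run a pilot first. Hold several oxygen levels for about 20 minutes each, in random order, measuring arterial oxygen pressure before each scan. Plot both the shift and its separation from the membrane peak against pressure, and pool only where they prove flat.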